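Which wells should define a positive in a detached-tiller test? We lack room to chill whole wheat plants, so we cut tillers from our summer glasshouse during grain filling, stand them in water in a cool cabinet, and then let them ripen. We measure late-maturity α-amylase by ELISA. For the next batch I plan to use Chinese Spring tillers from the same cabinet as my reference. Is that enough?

No. Cut or intact, tall 7B-resistant wheats like Chinese Spring can turn positive when cooling follows warm growth, inflating your threshold and hiding susceptible lines. Use Hartog and Janz, which usually withstand the shock. In each batch, include replicated cooled and uncooled tillers, and confirm that both cultivars stay near their uncooled readings while cooled susceptibles read clearly higher. If not, repeat. Start with the cooled negatives' mean log optical density plus three standard deviations, and validate that locally. Reports are mixed, so test Chinese Spring both ways too, outside the calculation.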